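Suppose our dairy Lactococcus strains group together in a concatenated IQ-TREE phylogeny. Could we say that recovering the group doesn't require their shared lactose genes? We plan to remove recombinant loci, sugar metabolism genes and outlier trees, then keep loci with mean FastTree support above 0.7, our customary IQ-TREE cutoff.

You are reusing a boundary with a different scorer, which can shift how much gets through. FastTree rates branches much more highly than IQ-TREE, probably because of poorer model fit, so expect most loci to survive where about half otherwise would. That would undermine a claim that only strongly supported genes went in.

Your claim, however, needs only the lactose genes to be absent. They leave with the other sugar metabolism genes before any support cutoff is applied, and no leniency afterwards can put them back.

So yes, that result would show that the group can be recovered without them. Run the analysis as planned, list the excluded genes, and report the group with its support in the concatenated tree.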